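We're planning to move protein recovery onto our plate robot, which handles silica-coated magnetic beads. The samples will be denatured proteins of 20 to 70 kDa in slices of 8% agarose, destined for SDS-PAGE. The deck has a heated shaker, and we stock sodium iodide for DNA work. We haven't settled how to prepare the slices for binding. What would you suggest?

People tend to fear that dissolved agarose will block a membrane, but with beads you have none to block.

I'd look instead at the sequence of heating, adsorption and release. Whatever happens to a molecule in the hot solution travels with it onto the surface, and can keep it there. A depleted supernatant therefore says little about the eventual yield.

On silica spin columns, protein from agarose melted in iodide binds but largely fails to come off, probably because it oxidises and crosslinks during the melt. Your beads offer a similar surface after the same treatment, so I suspect they will behave alike, although I can't say that they do. If so, you would get weak eluates across the plate and might blame the beads' capacity.

Start from what works on columns, where about 1% reductant added before heating greatly improves elution, and reductant in the eluent alone does not suffice. Dispense NaI to 5 M, NaCl to 1 M and fresh DTT to 1% before starting the heater. Adjust to just under pH 5 for your smallest proteins. Rinse the beads in absolute ethanol and elute in 0.1% SDS, 20 mM Tris, pH 8. Before committing a plate, process a known amount with and without DTT in the melt, and run equal proportions of input, desalted supernatant, rinse and eluate. If the suspicion is right, the supernatants should match and the early DTT should give the stronger eluate.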